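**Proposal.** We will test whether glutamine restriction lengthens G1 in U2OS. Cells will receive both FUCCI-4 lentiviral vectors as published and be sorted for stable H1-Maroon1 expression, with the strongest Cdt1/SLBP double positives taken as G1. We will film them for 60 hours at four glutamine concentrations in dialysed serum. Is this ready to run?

**Review.** Glutamine carried in with serum would be most readers' concern, but dialysis takes care of that.

Mine is that even the fully fed controls carry a measuring tool inside the machinery being timed. Such tools can move the baseline unnoticed. In bacterial export assays, a large dose of unlabelled metal, added to follow a tracer's exit, can itself slow that exit, possibly by inhibiting cells or diluting the tracer.

Your added burden is H1-Maroon1, whose stable lentiviral expression can impair U2OS proliferation, although the evidence is slim and the mechanism unsettled. You could be measuring restriction in already slowed cells and calling it the normal response.

Please make two changes first. Remove H1-Maroon1 from the SLBP plasmid before packaging, since Cdt1, SLBP and Geminin are enough for G1, S and G2. Select with separate resistance markers and check growth against the parent. Then move the gate, because the strongest double positives are often quiescent or senescent and would mimic a starvation arrest. Collect G1 cells with low Geminin, moderate SLBP and modest Cdt1.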